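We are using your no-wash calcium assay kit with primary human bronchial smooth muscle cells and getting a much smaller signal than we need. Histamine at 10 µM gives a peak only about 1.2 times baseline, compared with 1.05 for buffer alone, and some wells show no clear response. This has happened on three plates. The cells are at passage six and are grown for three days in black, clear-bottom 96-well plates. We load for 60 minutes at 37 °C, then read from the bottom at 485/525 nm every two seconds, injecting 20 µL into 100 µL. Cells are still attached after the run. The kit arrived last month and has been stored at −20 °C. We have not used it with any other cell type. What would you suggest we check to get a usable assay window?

The most likely cause is a weak histamine response from the cells, since primary airway smooth muscle can lose responsiveness with passage and in growth medium. Poor dye loading can look the same, so first run one plate comparing buffer, histamine at 1, 10 and 100 µM, and ionomycin at 2 to 5 µM. Include cells without dye and dye without cells.

If ionomycin gives a severalfold rise, the dye and reader are working, so concentrate on the first two points below. If it is also weak, go to the last two.

1. Try passage three or four cells, grown to an even, confluent layer, then kept in serum-free or 0.5% serum medium for about 24 hours. Prepare the histamine fresh, and use a buffer containing calcium.

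2. Check that 10 µM is the final concentration, as your sixfold dilution requires 60 µM in the injector. Poor mixing could explain the silent wells, so try 50 µL of a 3x solution at moderate speed. Read each well immediately after its injection, ideally every second for 90 seconds.

3. If loaded cells are barely brighter than the cell-free dye wells, remove the medium before loading, since serum can cleave the dye outside the cells. Load in HBSS with 20 mM HEPES, adding 2.5 mM probenecid to limit dye export if it is not already included. Compare your current loading with 30 minutes at 37 °C followed by 30 minutes at room temperature, using a fresh dye aliquot.

4. High background can compress a real response, so subtract the cell-free dye reading before calculating fold change, avoid phenol red, and set the gain to leave room for the peak.

A reproducible peak around twice baseline is often workable. If ionomycin works but histamine stays weak, try 1 µM bradykinin and another donor. If ionomycin remains weak after these changes, send us the kit lot number, reader model and raw traces so we can investigate the reagent.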